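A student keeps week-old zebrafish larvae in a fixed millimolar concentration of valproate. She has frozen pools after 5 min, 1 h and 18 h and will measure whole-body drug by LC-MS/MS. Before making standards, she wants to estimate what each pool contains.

**Which pool is likely to contain the most drug?**

The 1 h pool is the best bet, with the three in a ratio near 1 : 3 : 1. The familiar curve C(t) = Css × (1 − exp(−kt)) favors the last pool, but it assumes that uptake and elimination rate constants never change. In larvae with functioning organs, either may shift during exposure.

**What range should her standards cover?**

She should spike blank larval homogenate to represent tissue levels from 0.1% to 10% of the bath. Valproate is mostly ionized and tends to reach only 1–3%. Multiplying each tissue level by pooled mass / extract volume, taking 1 g as 1 mL, gives the concentration in the vial. Her overnight extract may be as weak as her earliest.

**How can she confirm a decline?**

Findings vary among laboratories, so she should repeat on three days, adding 30 min, 3 h and 8 h. Before blaming metabolism, she should assay the final bath, check its pH, score larval health and search for metabolites.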